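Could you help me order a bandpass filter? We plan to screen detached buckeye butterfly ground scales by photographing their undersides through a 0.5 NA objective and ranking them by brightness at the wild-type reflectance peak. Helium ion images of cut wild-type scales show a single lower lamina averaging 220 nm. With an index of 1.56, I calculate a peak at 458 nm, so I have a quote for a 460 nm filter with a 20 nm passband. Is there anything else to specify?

Hold the order, because your peak is more likely to lie around 485–525 nm. Measured lamina peaks and troughs tend to fall 40–80 nm to the red of those calculated from sections, as though the lamina were 20–25 nm thicker. Your filter would then sit on the peak's blue flank, where slightly thinner scales could outshine the wild type.

The cause is unknown. A 5° tilt hides only about 1 nm of thickness, and subtracting a metal coating makes the disagreement worse. Here is how I would choose the filter.

1. Confirm the thickness edge-on. Tilt the stage until the visible face switches from upper to lower at the measurement site. Take at least twelve readings across three ground scales, leaving out cover scales.

2. Calculate the ideal spectrum, whose maxima are at λ = 2nd·cosθ/(m + ½). Here n is 1.56, d is thickness, θ is the internal angle and m is 1. Average over your thickness readings and illumination cone. Your objective shortens the peak by about 2.5%, to 446 nm.

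3. Add 40–80 nm. This gives the working prediction of roughly 485–525 nm, and it matters far more than the other adjustments.

4. Calibrate before buying. That range rests mainly on nymphalids measured with one setup, and other labs have had mixed results. Borrow a spectrometer and pair underside spectra through your objective with sections spanning several thicknesses. Fit either a wavelength offset or a thickness offset, then test it on scales withheld from the fit.

5. Inspect the agreement. A steady redward shift is no reason to recut, but erratic offsets or a different spectral shape need investigating. If you suspect pigment, index-matched oil will remove the structural color and expose it.

6. Center the filter on the calibrated wild-type peak, and check that your camera ranks a few scales in the same order as their spectra do.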